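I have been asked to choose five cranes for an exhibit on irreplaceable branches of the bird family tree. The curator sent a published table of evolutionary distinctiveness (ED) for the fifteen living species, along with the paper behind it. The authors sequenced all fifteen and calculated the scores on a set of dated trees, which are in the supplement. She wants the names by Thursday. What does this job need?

I should sort the published scores and send her the top five.

I would hesitate if the table mixed values calculated on a tree with values filled in for species missing from it. A genus average tends to flatter a missing species, while a share of its relatives' ED tends to shortchange it, so the filling rule can decide who gets picked. Then I would want to recalculate on complete trees. Findings on those errors are mixed, and I would have to check their direction in my own group by comparing old and new scores.

But all fifteen cranes were sequenced, and each has its own tip. Every score came from the same operation: divide each branch's length by the number of species descending from it, then add along the path from root to tip. Nothing was filled in, so the numbers are comparable as they stand.

I will match the names to our signage, rank by median ED, and tell her if fifth and sixth are nearly tied.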